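Agreement is weak evidence when a single fault could produce all the agreeing results. Consider a fungus treated with two drugs that block the enzyme calcineurin. Both may slow it only slightly, although deleting the enzyme does more harm. Poor uptake or active expulsion possibly limits both drugs. Deletion is informative because it bypasses the step that they share.

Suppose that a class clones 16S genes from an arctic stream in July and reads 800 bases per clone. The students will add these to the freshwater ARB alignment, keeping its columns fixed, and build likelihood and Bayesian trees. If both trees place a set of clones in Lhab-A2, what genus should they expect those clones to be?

The two analyses diverge only after a common preparatory step, so errors made there can survive in both.

| Fungus | Stream clones |
|---|---|
| Two inhibitors | Two tree methods |
| Both must reach the enzyme | Both must trust the alignment |
| Deleting the gene | Rebuilding the alignment |

The match is imperfect, because a rebuilt alignment can have errors too and needs its own test.

Reading "Lhab" as *Limnohabitans* could well be wrong. The tribe appears to mix that genus with a *Polaromonas*-related lineage known mostly from snow, ice and arctic streams. That lineage is plausible here, although habitat cannot decide.

The class should realign ungapped tribe references and clones together in MAFFT, adding near-full-length cultured sequences from *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and any other neighbours. They should build trees before and after trimming everything to the sequenced region, and accept a genus only if the clones remain supported within it both times.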